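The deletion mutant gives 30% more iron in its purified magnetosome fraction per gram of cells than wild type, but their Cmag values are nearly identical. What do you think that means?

The results are compatible. Cmag reflects how cells align in a field and plateaus once they align well, so it can easily miss 30% more magnetite. I would consider three explanations, assuming the difference holds across at least three independent cultures.

1. The mutant makes more or larger crystals. This is my best bet if wild-type Cmag is already high and both preparations are free of cells. Whole-cell iron should rise too, and a diameter increase of only 9% would give 30% more volume.
2. You recover more iron from the mutant. Poorer lysis, better magnetic capture or co-purifying nonmagnetic iron could each raise the reading. Unbroken cells can persist through magnetic washes and sucrose, carrying considerable iron besides magnetite, so 90% versus 99% lysis might explain your gap. Count cells before and after disruption, and if microscopy shows any in the product, disrupt and purify again. Measure iron in whole cells, the purified fraction and the discarded fractions. Equal totals with less in the mutant's waste would point towards recovery or carryover.
3. The deletion changes the cells themselves. Water content or storage granules affect yield per gram, while shape affects Cmag. Harvest at the same growth stage and normalize to cell count or protein as well.

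Start with whole-cell iron and the lysis check, then use TEM to count crystals in about 50 cells per culture and size a few hundred, ideally blinded. If those disagree, saturation magnetization gives an independent estimate of magnetite content. If the increase is real, complement the deletion before attributing it to the gene.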